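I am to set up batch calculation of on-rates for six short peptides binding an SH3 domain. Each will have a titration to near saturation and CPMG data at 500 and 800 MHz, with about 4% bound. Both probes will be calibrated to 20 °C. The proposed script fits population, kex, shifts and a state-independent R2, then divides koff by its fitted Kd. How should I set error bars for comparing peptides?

Most people would ask about temperature differences between magnets, but the calibration takes care of that.

I am more concerned that one uncertain quantity never gets to vary. An optimiser works around a false constraint by bending its other estimates, and error bars calculated under that constraint cannot show it. I remember that modelling a continuous culture in discrete generations can give a confidently excessive rate of appearance for a strongly beneficial mutant, despite an excellent fit.

My constraint is that binding leaves R2 unchanged. Yet even short, weak binders can interconvert between bound conformations and raise it sharply. The script would then underestimate the population, pB, and could overestimate Kd around tenfold with perfectly good |Δω| values. Dividing by that Kd would make association look too slow, and I cannot assume the same factor for all six.

I will therefore inspect each titration for binding-site peaks that fail to recover near saturation, allowing for remaining free-bound broadening. The script will fix pB from the titration Kd and concentrations, float both states' R2, and calculate koff = (1 − pB)kex and kon = koff/Kd. For error bars, I will refit across the uncertainties in Kd and concentrations, report the conventional results alongside, and trust only differences that survive both treatments.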